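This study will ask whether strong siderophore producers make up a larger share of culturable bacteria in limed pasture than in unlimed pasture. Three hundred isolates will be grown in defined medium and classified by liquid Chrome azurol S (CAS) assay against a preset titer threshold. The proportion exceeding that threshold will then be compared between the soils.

Each isolate will be classified by its highest titer across parallel carbon sources. Substrate can change titers as much as fivefold, in different directions for different strains. With a single substrate, a difference in the communities' substrate preferences could therefore pass for a difference in production capacity.

Precultures will be washed three times in saline and transferred to M9-type medium without added iron, containing either 20 mM glucose or 30 mM succinate. On days 3, 5 and 9, supernatants and medium blanks will be diluted fivefold in water, mixed with reagent and read at 630 nm once stable. We will convert (blank − sample)/blank within the linear range of desferrioxamine B standards in equally diluted medium and multiply by five. Diluted medium must read like water.

Low phosphate can reduce yield in Rhodococcus erythropolis B7g, which is reason to check our isolates. A few will first be grown in duplicate on both substrates at 70 and 7 mM phosphate, with biomass, pH and titer recorded at equal dilution. We will keep full phosphate if it yields more and otherwise use low phosphate.

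Apparent negatives will be rechecked on a third substrate and CAS agar. The soil comparison will count as strong every isolate whose best titer exceeds the threshold.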